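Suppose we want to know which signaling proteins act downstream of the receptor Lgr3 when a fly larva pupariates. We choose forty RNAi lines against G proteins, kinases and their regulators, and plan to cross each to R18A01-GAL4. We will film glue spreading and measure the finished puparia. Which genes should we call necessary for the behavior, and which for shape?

Before screening anything, compare animals carrying just the driver with their driver-free siblings, and score the two phenotypes separately. R18A01 comes from Lgr3's own enhancer, and this driver abolishes glue spreading in some animals with no RNAi present. Their puparia look normal. An irrelevant hairpin could therefore pass for a behavior-specific hit. The same interference explains why supplying Lgr3 with this driver fully repairs mutant shape but only partly repairs the behavior.

That control exposes the trouble. To escape it, use the unrelated R48H10-GAL4, which shares six thoracic Lgr3-positive neurons, and leave R18A01 out entirely. Give the replacement the same sibling comparison.

Is switching sure to work? For Lgr3 itself, it does work. Knockdown with R48H10-GAL4 elongates puparia and abolishes glue spreading, and expression in mutants fully restores both. It cannot guarantee that a new hit acts in those six neurons, because it labels other cells too. So run the screen with R48H10-GAL4, and make Lgr3 RNAi your positive control.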